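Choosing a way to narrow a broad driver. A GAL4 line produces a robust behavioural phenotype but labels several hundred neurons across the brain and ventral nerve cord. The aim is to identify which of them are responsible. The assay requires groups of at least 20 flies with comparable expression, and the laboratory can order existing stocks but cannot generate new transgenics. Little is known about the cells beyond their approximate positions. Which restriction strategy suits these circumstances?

Use intersections with existing GAL80 and split-GAL4 stocks. These give reproducible expression across a group, whereas stochastic FLP-out or MARCM gives a different pattern in every fly.

1. Separate brain from nerve cord with tsh-GAL80, which suppresses most cord expression. If the phenotype persists, the brain is the likely source. Otd-FLP with a FLP-dependent effector provides an independent test.
2. Subtract by transmitter, using ChAT, VGlut and Gad1 GAL80 lines. Loss of the phenotype implicates the removed cells.
3. Image the candidates, using MultiColor FlpOut for individual shapes, and search NeuronBridge for matching neurons and sparser drivers.
4. Order perhaps 10 to 20 matching split-GAL4 lines, or combine existing hemidrivers, and look for two independent lines that reproduce the phenotype.

Build a stock carrying your GAL4 and effector first, if it is healthy, so each subtraction takes one cross. Test several groups per genotype alongside parental controls, and image both brain and cord, because GAL80 suppression can be incomplete.

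If no subtraction removes the phenotype, several populations may each be sufficient. Switch to positive intersections, using transmitter LexA lines, LexAop-FLP and a stop-cassette effector, after checking that labelling is consistent between flies. Compare cell counts, positions and projections with the original GAL4 pattern too, since these intersections may label cells outside it that could contribute to the phenotype.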